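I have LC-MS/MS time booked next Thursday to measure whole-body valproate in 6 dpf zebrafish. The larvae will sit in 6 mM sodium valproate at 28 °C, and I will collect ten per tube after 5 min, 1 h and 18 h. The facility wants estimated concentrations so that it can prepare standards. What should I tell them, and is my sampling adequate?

A quick estimate would put your overnight sample near bath strength, when it may be as dilute as your first. Tell the facility to expect roughly 50, 150 and 50 µM in tissue. Valproate is mostly ionized and enters poorly, and larvae with working livers and kidneys need not keep the fixed rates that produce a plateau. Not every laboratory finds this pattern, so use your first run to check it.

Request larval-matrix standards equivalent to 6–600 µM in tissue. Multiply by pooled mass / extract volume to get extract concentrations, taking 1 g as 1 mL, and do not dilute the overnight extract in advance.

Add collections at 30 min, 3 h and 8 h to find the peak, and repeat on three days. Wash each pool for 15 seconds in 1% bovine serum albumin. Include larvae that were only dipped and washed, since adhering bath can rival your signal.

Fit a plateau only if you see one. If levels drop, examine final bath concentration, pH, larval health and metabolites before blaming metabolism.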